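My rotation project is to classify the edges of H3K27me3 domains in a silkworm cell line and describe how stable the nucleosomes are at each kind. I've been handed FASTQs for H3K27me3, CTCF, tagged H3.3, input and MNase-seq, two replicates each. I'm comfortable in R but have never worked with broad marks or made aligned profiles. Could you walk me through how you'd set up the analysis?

I'd call domains, classify their edges, then compare nucleosomes across classes. Trim with fastp, align everything to one Bombyx mori assembly with Bowtie2, and keep MAPQ 30 or above. Remove ChIP duplicates and check replicate agreement before pooling.

Call H3K27me3 against input with epic2, starting with 200 bp windows and a gap of three, and adjusting the effective genome size for silkworm. Keep reproducible domains above about 5 kb and inspect a few dozen in IGV. If they fragment, increase the gap or try a binned HMM. Discard edges beside assembly gaps or unmappable repeats, which mimic boundaries.

Call CTCF peaks with MACS3, then label edges as CTCF, promoter, both or neither, using a 2 kb window. Compare with shuffled positions to see what chance gives.

Make log2 ChIP/input tracks with deepTools bamCompare, and MNase tracks with bamCoverage --MNase if the reads are paired. Use computeMatrix reference-point and plotHeatmap, or EnrichedHeatmap in R, over 10 kb each side. Assign strands so the domain always lies on the right, or the steps will cancel. For nucleosome detail, recenter on CTCF summits or TSSs and zoom to 1 kb, since domain edges are imprecise.

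Compare per-edge H3.3 and occupancy between classes in each replicate, keeping non-boundary CTCF sites for comparison. Report these as enrichment and occupancy, without ranking stability from them. H3.3 usually tracks turnover, but at CTCF-bound edges in fly cells it can peak where turnover is locally low. Whether silkworm does the same is unknown, so tell your supervisor early that measuring stability needs a time course or pulse label, such as CATCH-IT. Ask how the tag was expressed, and try one chromosome first.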